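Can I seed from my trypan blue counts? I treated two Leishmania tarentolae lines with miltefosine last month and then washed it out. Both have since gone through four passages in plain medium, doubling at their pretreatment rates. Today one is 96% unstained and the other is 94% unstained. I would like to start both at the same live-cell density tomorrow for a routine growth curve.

Yes, you can. Staining misleads when a drug leaves cells arrested, because they can keep intact membranes without ever dividing again. In that situation you would need to score how many washed cultures regrow. Your lines have already grown at their normal rates through four passages, so any permanently arrested cells have been diluted away and the unstained cells represent a dividing population. Count again just before seeding, divide the number of cells you need by the unstained cells per milliliter, and transfer that volume from each flask.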